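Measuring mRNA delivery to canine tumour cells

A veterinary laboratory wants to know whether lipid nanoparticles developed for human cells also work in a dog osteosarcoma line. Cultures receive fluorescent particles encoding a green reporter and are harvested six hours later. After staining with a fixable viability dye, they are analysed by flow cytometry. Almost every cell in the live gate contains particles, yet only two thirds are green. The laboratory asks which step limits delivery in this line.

The health of the non-expressing cells must be established first. Within hours, lipid nanoparticles can create a damaged subpopulation that holds plenty of particles but makes scarcely any protein. An amine-reactive dye such as eFluor 450 may recognise only half of it. That shortfall is known only from HeLa cells at one dye dilution, so it must be tested in the canine line.

After excluding debris and doublets, display the particle-positive, reporter-negative events on a scatter plot. Damaged cells lie below untreated cells in forward scatter, with similar side scatter. To confirm their state, incubate unfixed cells with 5 µg/mL propidium iodide and titrated Annexin V in calcium-containing binding buffer for 15–30 minutes, in darkness at room temperature. Dilute in the same buffer and acquire without washing. These stains detect virtually the whole damaged group.

Only unstained cells in the main scatter population count as live, and only their failure to express suggests delay or poor endosomal escape. Give frequency, uptake and expression for both populations so that toxicity remains visible.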